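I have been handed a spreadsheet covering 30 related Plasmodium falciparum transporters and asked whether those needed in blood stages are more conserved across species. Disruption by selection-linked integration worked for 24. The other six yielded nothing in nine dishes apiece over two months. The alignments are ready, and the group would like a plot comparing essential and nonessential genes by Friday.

My plot depends on what those six blanks mean. Every dish for a gene shared one plasmid and one locus, so nine dishes protect against bad luck while leaving a persistent integration problem untouched.

I should expect something like a sixth of dispensable genes to resist this technique. That rate is poorly pinned down, so I will ask for our record with targets known to be dispensable. Taken at face value, it gives 30 × 1/6 = 5 failures without any essential transporter. We have six. If this family is redundant, I could mostly be plotting conservation against ease of integration.

I will therefore relabel the six "Undetermined (no integrants recovered)" and search for verified knockouts. Transposon predictions get their own column and will not decide any label. For whatever remains, I will request DiCre excision, checked by PCR and by protein loss where detectable, with about four cycles of growth alongside mock-treated parasites. A gene joins my essential group only if proliferation stops.

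On Friday I can show conservation for 24 genes dispensable in vitro and six unresolved ones. The requested comparison has to wait.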